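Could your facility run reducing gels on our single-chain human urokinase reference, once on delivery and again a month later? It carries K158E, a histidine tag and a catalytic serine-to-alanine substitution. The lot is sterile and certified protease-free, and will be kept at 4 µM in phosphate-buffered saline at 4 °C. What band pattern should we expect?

A long wait in plain buffer raises the question of what can keep happening in the tube. Chilling alone is no guarantee, as neutrophils in refrigerated cattle blood begin dying within hours. Ordinary K158E does change in storage: it is cut after residue 158, apparently by urokinase itself, and gains activity that can be mistaken for the precursor's own. That is why it is kept with benzamidine until just before assay.

Such cutting requires a working protease, however. Your protein lacks its catalytic serine, so even a cleaved molecule couldn't attack its neighbours, and the lot has no foreign protease to do the job.

Expect one full-length band on both dates. Keep your present buffer, refrigerate as planned, and send an aliquot for each gel.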